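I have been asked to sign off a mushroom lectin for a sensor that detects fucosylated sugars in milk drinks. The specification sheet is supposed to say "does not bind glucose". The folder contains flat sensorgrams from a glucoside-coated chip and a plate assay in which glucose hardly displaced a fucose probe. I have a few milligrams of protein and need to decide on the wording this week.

Ordinarily I would accept two negatives, but these could both overlook the same thing. The chip's linker blocks glucose's anomeric position, and the plate watches only the probe's sites. Another pocket that takes glucose anomeric end first could bind it as strongly as the lectin binds fucose. I will titrate each free sugar into the protein by calorimetry, subtract buffer blanks and compare dissociation constants, rechecking any flat run at another temperature. Meanwhile, I can sign only for poor competition and no binding to the immobilised glucoside.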